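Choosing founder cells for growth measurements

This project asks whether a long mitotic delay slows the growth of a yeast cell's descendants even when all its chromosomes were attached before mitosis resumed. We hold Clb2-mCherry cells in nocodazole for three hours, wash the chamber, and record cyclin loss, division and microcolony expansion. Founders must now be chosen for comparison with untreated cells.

1. Do not choose founders by Clb2 loss and division alone. Even after washout, half or more may have slipped past an active checkpoint, so aneuploidy could masquerade as a cost of delay.
2. Record Mad2-GFP too, from G1 onward, because its foci indicate unattached kinetochores.
3. Accept complete degraders whose Mad2 localization at degradation onset is under 1.1 times the G1 maximum. Scoring later could admit cells that slipped.
4. Analyse the other lineages separately, and check segregation of a tagged chromosome, because Mad2 reports attachment only indirectly.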